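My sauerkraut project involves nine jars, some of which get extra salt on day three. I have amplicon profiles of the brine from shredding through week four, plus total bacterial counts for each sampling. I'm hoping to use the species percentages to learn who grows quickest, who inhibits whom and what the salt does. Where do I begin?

Set aside percentage-based growth rates if your counts, divided by their overall average, have a variance around 1 or greater. Population size multiplies just the interactions in a log-ratio Lotka-Volterra model, so growth looks safe. Even so, a bloom can erase its agreement with count-based estimates, while interactions should fare reasonably and salt effects best. This guidance comes from limited work in mice, and extreme swings remain untested. Check your jars by ridge-fitting both log-ratios and log absolute abundances, subtracting the reference species' parameters from the latter, and correlating each coefficient type.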